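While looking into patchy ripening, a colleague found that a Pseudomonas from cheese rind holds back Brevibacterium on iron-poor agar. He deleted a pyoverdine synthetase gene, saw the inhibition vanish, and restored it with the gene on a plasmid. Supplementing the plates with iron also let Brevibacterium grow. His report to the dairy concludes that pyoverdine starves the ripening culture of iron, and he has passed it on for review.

The report establishes that the pathway is needed, but naming pyoverdine goes beyond the data. Another antimicrobial could rely on the same machinery or signalling. It would disappear with the deletion, return with the plasmid and be repressed by iron.

The essential missing experiment is to put purified pyoverdine, checked by HPLC, on Brevibacterium using the same agar. He should span the concentration the isolate makes and include solvent and iron-saturated controls. He should also grow the isolate in several low-iron media and compare the extracts on one agar. An extract rich in pyoverdine but inactive would count against his conclusion.

Next, he should fractionate cells and supernatant from parent and mutant, assaying everything from the aqueous phase through a final hold at 100% acetonitrile. Deleting any lipopeptide pathway could reveal further contributors.

His explanation may well survive. It stands if realistic doses match the inhibition, activity purifies with pyoverdine, and iron loading removes the effect. For now, the dairy should hear that an unidentified inhibitor requires this gene and low iron.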